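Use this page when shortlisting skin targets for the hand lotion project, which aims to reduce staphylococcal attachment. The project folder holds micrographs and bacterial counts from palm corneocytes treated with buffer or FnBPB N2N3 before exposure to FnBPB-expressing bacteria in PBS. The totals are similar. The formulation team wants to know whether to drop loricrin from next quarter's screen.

FnBPB promotes aggregation, so its domain may supply bacterial docking sites while hiding loricrin, even without zinc. This mechanism is unconfirmed, but these totals cannot justify dropping the target.

1. Rescore the micrographs for the clumped fraction, because new clumps suggest bridging.
2. Repeat with ClfB N2N3 as the deciding treatment, since it covers loricrin without adding FnBPB. Include buffer, FnBPB and nonbinding ClfA, with proteins at 6 µM.
3. Compare clumping and each donor's 100 × treated mean / buffer mean. Retain loricrin if ClfB inhibits and ClfA does not, because that supports shared ligands.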